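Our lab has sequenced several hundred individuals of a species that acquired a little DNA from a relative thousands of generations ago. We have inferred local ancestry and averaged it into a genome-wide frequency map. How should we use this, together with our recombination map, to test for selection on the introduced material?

Most people would correlate the two in small windows. However, old tracts are easier to detect where recombination is low, which can make that correlation negative without selection. Different callers may also agree well only above several megabases, however many individuals you average.

Rebuild your map with several callers and posterior thresholds. On an even grid, apply a maximal overlap Haar wavelet transform and correlate the maps scale by scale. Where they agree, correlate them with recombination, jackknifing over chromosomes. Trust only results that persist across versions, and doubt negative fine-scale ones.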